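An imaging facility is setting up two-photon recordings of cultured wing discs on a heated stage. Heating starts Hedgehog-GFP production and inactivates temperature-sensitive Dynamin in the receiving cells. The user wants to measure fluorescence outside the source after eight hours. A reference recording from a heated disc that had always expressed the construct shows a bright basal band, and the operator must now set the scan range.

At depth z, background-corrected fluorescence is proportional to old plus new protein: F(z) ∝ O(z) + N(z). The reference contains both terms, whereas induction at the block leaves only N(z). A peak in the sum need not be a peak in N, and total dose differs too. The basal band therefore cannot set the range. Indeed, fresh Hedgehog tends to form apically biased puncta without basal buildup. Scan from lumen to base in 0.5 µm steps, threshold against uninduced discs, and check this qualitative, fixed-tissue expectation in your own XZ views.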